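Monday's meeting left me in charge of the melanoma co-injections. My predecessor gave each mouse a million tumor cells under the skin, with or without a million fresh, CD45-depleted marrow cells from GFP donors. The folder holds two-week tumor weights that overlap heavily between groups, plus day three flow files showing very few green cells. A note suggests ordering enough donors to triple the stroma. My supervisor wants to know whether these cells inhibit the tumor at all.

Before ordering donors, I should ask which way the dose needs to move. Equal numbers may already be too much. Inhibition by fresh marrow stroma can be obvious at a stromal-to-tumor ratio of 0.1, marginal at 1, and gone at 2. Tripling would take me further from the promising range, so my first change is to go down to 10⁵ stromal cells.

The scarce green cells do not argue against that. Stroma can dwindle to around a hundredth of the cells in a tumor within days and still leave it smaller later, presumably by acting early.

I will keep the isolation as it is and keep 10⁶ melanoma cells, because reducing those would push the ratio up. I need about a dozen mice at each of 0, 0.1, 1, and 2, and at 0.03 if there is cage space, in case less is better still. I will weigh tumors at two weeks, having named 0.1 versus 0 as the primary test beforehand. The higher doses are my check on the pattern itself, which has limited support and may not hold here, given how mixed the results from different labs are.

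Next I will confirm the best ratio in a separate experiment. Matching numbers of CD45-positive cells or tumor-derived fibroblasts will show whether just any added cell would do.

Sorting comes after that. I would expect activity among CD31-negative cells, particularly those without CD105, and little among CD31-positive cells.

For the host side, I will stain tumors for Ly6G, since the effect seems to depend on those cells and not on T cells. Removing them can reduce tumor size by itself, so I will cross depletion or isotype treatment with the presence or absence of stroma.

If everything stays flat, I will write that we detected no inhibition at these particular co-injected doses.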